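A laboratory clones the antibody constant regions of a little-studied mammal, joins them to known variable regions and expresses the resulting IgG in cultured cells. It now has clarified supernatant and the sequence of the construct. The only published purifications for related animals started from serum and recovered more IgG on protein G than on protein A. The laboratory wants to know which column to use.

Serum recovery is a sum over subclasses:

recovery = Σ (subclass share × fraction of that subclass captured).

A small total can therefore hide one strongly binding subclass. A recombinant antibody contributes only one term, which the total cannot reveal. Indeed, recombinant black flying fox IgG1 purifies on either resin although flying fox serum prefers protein G. Subclass mixture is the plausible but untested explanation.

So identify your subclass, align its Fc with human IgG1 and compare each resin's CH2–CH3 contact residues. Try a resin whose contacts are largely conserved, and check the flow-through for intact antibody.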